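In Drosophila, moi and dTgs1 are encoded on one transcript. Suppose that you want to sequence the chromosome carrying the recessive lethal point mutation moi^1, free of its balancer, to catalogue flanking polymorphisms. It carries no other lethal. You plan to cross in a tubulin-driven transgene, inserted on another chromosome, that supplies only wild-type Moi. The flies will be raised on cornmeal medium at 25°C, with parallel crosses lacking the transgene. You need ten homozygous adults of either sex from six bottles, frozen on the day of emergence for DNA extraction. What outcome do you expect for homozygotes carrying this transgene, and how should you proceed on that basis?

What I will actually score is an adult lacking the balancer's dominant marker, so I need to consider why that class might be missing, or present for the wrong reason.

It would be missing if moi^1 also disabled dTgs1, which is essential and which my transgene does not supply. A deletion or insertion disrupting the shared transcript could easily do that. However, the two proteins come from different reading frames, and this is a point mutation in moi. It could still reduce how much dTgs1 the message yields, so I cannot predict survival from the type of lesion. What I have to go on, from a small amount of experimental data on moi^1, rather than from anything in this description, is that it partly depletes dTgs1, yet homozygotes given only Moi reach adulthood, sometimes with wing defects. No other lethal on the chromosome stands in their way.

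Do I need them to be any healthier than that? I only want their DNA on the day they emerge. Low dTgs1 or folded wings will not change the polymorphisms they inherited, so restoring the second protein would gain me nothing. With full rescue, about a third of transgene-bearing adults from a balanced intercross would be homozygous, and six bottles should give ten even at a fraction of that rate.

The class could be present for the wrong reason if I misread the balancer marker, but my parallel crosses should expose that, since they ought to yield no unmarked adults.

I expect viable homozygotes, and will set up the crosses as planned, freeze ten and sequence them.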